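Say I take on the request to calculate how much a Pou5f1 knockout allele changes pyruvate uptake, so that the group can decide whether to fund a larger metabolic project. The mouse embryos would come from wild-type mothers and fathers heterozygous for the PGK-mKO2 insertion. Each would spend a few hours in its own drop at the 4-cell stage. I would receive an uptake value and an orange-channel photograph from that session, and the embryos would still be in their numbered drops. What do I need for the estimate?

My estimate depends on knowing who the carriers are, and those photographs cannot be trusted to tell me. In mouse embryos, paternal PGK-mKO2 at Pou5f1 is weak until the 8-cell stage. If I subtract the dark mean from the orange mean, carriers hidden in the dark group will pull any real difference towards zero. We could drop the project for the wrong reason.

Fortunately, I can measure uptake early and identify carriers later. I will keep every embryo in its numbered drop and link its later identity to its 4-cell value.

Colour sorting is workable from the compacted morula stage, about day 2.75. Since the error rate that early remains uncertain, relying on it would mean first scoring individual embryos and checking them by PCR. I have no reason to hurry, though, and by the late blastocyst stage ordinary colour sorting is appropriate.

I will score them as late blastocysts, genotype any that arrest sooner by PCR, and calculate the carrier mean minus the noncarrier mean from those assignments.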